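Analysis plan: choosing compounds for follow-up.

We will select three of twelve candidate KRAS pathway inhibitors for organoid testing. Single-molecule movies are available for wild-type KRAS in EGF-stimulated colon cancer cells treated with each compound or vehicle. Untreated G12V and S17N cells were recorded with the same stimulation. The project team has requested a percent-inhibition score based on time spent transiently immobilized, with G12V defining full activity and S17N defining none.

The scale must be changed before compounds are ranked. Immobilization reflects binding to any slow partner, upstream or downstream. S17N grips the exchange factor SOS1, which after EGF is immobilized about twice as much as BRAF. Probably for this reason, S17N can exceed G12V, which would invert the requested scale and favor the weakest compounds.

1. Record receptor-inhibited wild-type as the low reference. Use stimulated, vehicle-treated wild-type as the high reference, and report S17N separately.
2. List each variant's partners, and track SOS1 and BRAF under identical stimulation. Estimate expected trapping as Σ pᵢfᵢ, summing each state's share of time multiplied by its trapped fraction.
3. Use movies with less than one molecule/µm², taken before EGF and at matched times afterward. Include two minutes, because the wild-type response may be over by five.
4. At 33 ms per frame, retain tracks of ten frames or more. Detect residence within a 50 nm radius for at least five frames, checking these settings against localization precision.
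5. Calculate T as trapped time divided by tracked time, and report event frequency and zone size. Provisional inhibition is 100 × (T_vehicle − T_compound)/(T_vehicle − T_low).
6. Separately, count molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. Compare zone-size distributions with those of each partner. SOS1-like zones should be slightly larger. Durations discriminate poorly.
8. Measure GTP loading by pull-down before rejecting any compound, since one that holds inactive KRAS on SOS1 could leave T high.
9. Where trapping is high and loading is low, image KRAS and SOS1 in two colors. Compare area-normalized pair distances against an inert membrane protein, and deplete SOS1 before claiming causation.

Evidence for the S17N effect is limited and varies between laboratories, so steps 2, 8 and 9 will check it in our cells. Only compounds with confirmed reductions in loading will advance.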